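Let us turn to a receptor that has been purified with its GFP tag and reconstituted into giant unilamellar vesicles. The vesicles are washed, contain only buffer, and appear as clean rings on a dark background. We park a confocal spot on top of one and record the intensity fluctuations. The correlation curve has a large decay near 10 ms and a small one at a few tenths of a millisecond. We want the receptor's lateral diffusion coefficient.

Fit one two-dimensional diffusion term multiplied by an ordinary blinking factor:

G(τ) = (1/N) · [1 − T + T·exp(−τ/τT)]/(1 + τ/τD) + G∞

Here N is the apparent particle number, T is the dark fraction, τT is the blinking time, and G∞ is the offset. Convert the diffusion time with D = w₀²/(4τD), using your calibrated lateral focal radius w₀.

In a living cell, I would hesitate over that small decay. The focus is about 2 µm long, so it reaches into the cytoplasm, where tagged receptor on internal membranes can diffuse through it in about a millisecond. Calling that blinking inflates the dark fraction and counts internal receptors as surface ones. There you would add a fast three-dimensional term and check that its time lengthens when you open the pinhole.

But remember what these vesicles contain: only buffer. Nothing fluorescent lies above or below the bilayer, and GFP is known to flicker on this timescale. Another diffusion term would have nothing to describe. Check the weighted residuals as always, and report D.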